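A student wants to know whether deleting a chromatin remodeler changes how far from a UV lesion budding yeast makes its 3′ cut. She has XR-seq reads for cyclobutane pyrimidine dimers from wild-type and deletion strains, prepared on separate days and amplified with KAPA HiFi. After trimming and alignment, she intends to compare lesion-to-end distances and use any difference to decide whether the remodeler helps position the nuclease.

Question 1. Why could the distances differ even if both strains cut identically?

Answer. Fragments that escaped 3′ ligation can still amplify when the primer binds insert bases resembling the adapter's beginning. Trimming erases those bases, shortening the distance by roughly three or more nucleotides. A library containing more such fragments would mimic a strain that cuts closer.

Question 2. What must she do before comparing strains?

Answer. She should retrieve the three reference bases after every read, respecting strand. For each library and length, she divides the proportion matching the adapter's first three bases by the product of their background frequencies. If there is enrichment, greatest among short reads, she discards matches at all lengths from both strains and any background set. A length cutoff would miss some, and extending reads would only guess their ends.

Question 3. How can she tell whether this helped?

Answer. Deamination marks the dimer, so she plots mismatch position by length for reads whose only mismatch is cytosine to thymine. Any excess 1–3 nucleotides from the 3′ end of short reads should decline.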